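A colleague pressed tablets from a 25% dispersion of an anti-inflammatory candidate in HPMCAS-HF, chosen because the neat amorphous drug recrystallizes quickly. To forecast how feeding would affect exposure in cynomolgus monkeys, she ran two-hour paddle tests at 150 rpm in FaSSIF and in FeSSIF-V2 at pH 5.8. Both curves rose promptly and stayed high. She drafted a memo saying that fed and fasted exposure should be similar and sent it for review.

The memo's main weakness is that one pH stands in for the whole fed intestine. In these monkeys, the reported range is about 5–6. HPMCAS-HF can release well at 5.8 yet barely dissolve at 5.0–5.5, leaving a fast crystallizer sitting in a wet matrix. Once crystals form, higher pH farther down the gut cannot be counted on to restore the advantage.

She should make FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, with the composition otherwise unchanged, and run each separately in triplicate. FaSSIF remains the fasted comparator, and a crystalline formulation should go through every condition as the control. She needs the crystalline solubility, Cs, in each medium so that she can plot dissolved concentration, C, as S = C/Cs. A load of at least about twice Cs will make any failure to supersaturate visible.

The finished tablets should run for about five hours at 75 rpm, since her faster stirring can disguise gelling and slow disintegration. Additional tablets should pass through gastric medium before intestinal medium. A fed stomach may take five hours to empty, and even one hour can start crystallization. Powder X-ray diffraction or microscopy of the leftover solids will show whether the drug is merely unreleased or has crystallized.

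If S stays around 1 or lower at pH 5.0–5.5 while the control is unaffected by pH, the memo should say that food may reduce AUC and Cmax and make Tmax much later and more variable. Crystals reinforce that conclusion. Supersaturation in all four media would lower the concern.

The evidence for this screen is narrow and its pH explanation is unconfirmed in animals, so she should not predict a percentage. She should check it with a fed/fasted crossover including the crystalline control, sampled to 48 hours with points between 8 and 24. A delay far exceeding the control's would implicate the formulation.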